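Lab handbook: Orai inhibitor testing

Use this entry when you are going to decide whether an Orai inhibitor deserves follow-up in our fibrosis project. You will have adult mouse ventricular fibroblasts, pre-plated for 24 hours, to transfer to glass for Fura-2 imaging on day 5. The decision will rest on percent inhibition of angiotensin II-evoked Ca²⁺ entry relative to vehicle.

The entry signal appears when Ca²⁺ is returned to stimulated cells. Thinly seeded cultures turn myofibroblast-like and give no measurable entry, leaving nothing to inhibit.

1. Confine 10,000 cells in 10 µL to about 6 mm of dry glass, to exceed roughly 300 cells/mm².
2. Incubate humidified for 1–2 hours before adding medium, so the cells attach in place.
3. Image central fields with similar nuclear counts, since a thinner culture could look inhibited.
4. Apply 100 nM angiotensin II without Ca²⁺, then restore 2 mM Ca²⁺, to separate release from entry.
5. Report inhibition as 100 × (1 − treated entry/vehicle entry).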